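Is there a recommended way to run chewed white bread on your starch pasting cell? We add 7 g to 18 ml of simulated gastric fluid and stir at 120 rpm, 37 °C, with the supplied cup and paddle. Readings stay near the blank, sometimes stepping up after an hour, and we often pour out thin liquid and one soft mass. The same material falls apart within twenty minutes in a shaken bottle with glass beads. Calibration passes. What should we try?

Try adding baffles to the cup. Most likely the bread is staying in one lump that rides with the paddle, so you measure mainly thin liquid. The late steps would be the lump catching or shedding pieces. Glass beads give it something to break against, which a smooth wall doesn't.

Keep the paddle, quantities and speed, and fix three plastic strips vertically inside the cup, evenly spaced. In a Rapid Visco Analyser cup, 1 × 1 × 50 mm strips leave about 1 mm clearance. Your cell may differ, so check that the paddle turns freely and the fixing survives warm acid. Baffles alter the calibrated geometry, so treat viscosities as comparative. Log every second without smoothing: brief spikes are probably fragments catching, and their disappearance roughly marks breakdown.

Keep the chew count and loading delay fixed, and check the pH after mixing, since bread buffers acid and salivary amylase keeps working above about pH 4.

Stop one run after thirty minutes and pour it through a sieve. If a lump remains and you only need viscosity, tease the next bolus into 2 to 3 mm pieces in the warmed fluid, or press it through a 2 mm mesh. Mix in an unbaffled cup at about 960 rpm for 10 to 20 seconds, if your cell allows, before measuring at 160 rpm. Don't use high speed on an intact lump, which can strain the coupling. If it is evenly dispersed but still reads near the blank, try 10 g with 15 ml, or a more sensitive geometry such as a vane.

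If you want the breakdown rate itself, dispersing would erase it. To quantify it, use your shaken bottles, sieving, drying and weighing one each at 0, 5, 10 and 20 minutes.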